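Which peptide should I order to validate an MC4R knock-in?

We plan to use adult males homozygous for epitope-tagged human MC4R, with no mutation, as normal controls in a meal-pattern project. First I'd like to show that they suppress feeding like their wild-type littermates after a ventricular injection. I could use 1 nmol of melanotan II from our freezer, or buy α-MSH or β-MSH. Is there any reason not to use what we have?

Buy α-MSH, and test it at both 40 and 200 pmol. Such males respond normally to 1 nmol of melanotan II, and even to about 200 pmol of α-MSH. Their reduced sensitivity shows at about 40 pmol of α-MSH, which suppresses feeding in littermates but not in them. Skip β-MSH, which mice don't make and which misses the deficit even at the low dose.

Deliver each dose, or vehicle, into the lateral ventricle in 2 µL of artificial cerebrospinal fluid, two hours before dark. Express the next five hours' intake as a fraction of that animal's intake over the same hours a day earlier. Then compare the genotypes through the genotype-by-dose interaction.

If 40 pmol does nothing in your littermates, increase it, and if both groups respond maximally at both doses, decrease it. Knock-ins that ignore both doses call for a stronger agonist and a surface expression measurement.

Matching partial responses let you call α-MSH sensitivity normal. A shortfall confined to the low dose means it is reduced, so use wild-type littermates as your meal-pattern controls.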